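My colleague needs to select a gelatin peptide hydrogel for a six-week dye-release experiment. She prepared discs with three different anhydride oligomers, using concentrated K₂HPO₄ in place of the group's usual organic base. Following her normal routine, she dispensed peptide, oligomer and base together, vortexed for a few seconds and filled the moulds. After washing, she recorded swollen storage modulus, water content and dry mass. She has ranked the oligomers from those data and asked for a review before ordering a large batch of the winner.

The order should wait until the discs have been remade. Concentrated phosphate creates a white precipitate on contact with gelatin peptides. It dissolves again with mixing, but in her tubes the oligomer was already reacting. That produces uneven networks with reduced stiffness, so the ranking may partly reflect how far each tube had cleared before it set.

She should repeat the preparation as follows.

1. Prepare 37.5% (w/v) peptide, 0.87 M K₂HPO₄ and a 7% solution of each oligomer in DMF.
2. Add 60 µL of phosphate to 240 µL of peptide, giving 174 mM phosphate and 30% peptide. Cloudiness is expected.
3. Mix thoroughly for no less than 30 s, and continue until the liquid is wholly clear. Everything else depends on reaching this point before any oligomer enters.
4. Add 300 µL of oligomer solution, which halves both concentrations, and start a timer.
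5. Vortex for 5 s and fill the mould without delay.
6. Allow for gelation about three times slower than with the organic base. Establish handling and curing times with a test disc or a time sweep, since a gel that has just set is not fully cured.
7. Wash the discs and measure swollen storage modulus, water content and salt-corrected dry mass alongside organic-base controls. These should be broadly similar, although a pre-derivatised oligomer may yield less dry mass. If a disc is weak, first ask whether its premix was clear.

She should resist three shortcuts. Adding phosphate last forces the precipitate to dissolve during cross-linking. Cutting the dose to avoid cloudiness leaves fewer amines reactive. Switching to K₃PO₄ tends to weaken gels even with premixing.

The evidence on mixing order is slim and may not cover her oligomers, so the controls are worth the effort. She can then rank the candidates on the new discs and place her order.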